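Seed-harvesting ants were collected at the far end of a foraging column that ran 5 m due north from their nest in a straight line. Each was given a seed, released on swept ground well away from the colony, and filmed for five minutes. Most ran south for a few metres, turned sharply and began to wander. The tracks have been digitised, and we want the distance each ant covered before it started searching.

The usual rule places search onset at the first sharp turn, and its flaw is that turns can have another cause. Consider how a track arises.

A displaced ant runs off the homeward journey it would have made. If its outbound route had two legs, it can follow the outer bearing, switch to the inner bearing without pheromone or familiar views, and only then search. The switch may come just 40–80% of the way to the bend, so distance cannot identify it. One must test whether post-turn headings cluster on the next leg's bearing.

It follows that the ambiguity requires a next leg. This column was straight, so its only inbound bearing is 180°, and the usual rule applies.

For each ant, find the first turn exceeding 60° that is sustained for at least 20 cm, and mark it as search onset. With release at the origin and the turn at (x, y), the distance from release is √(x² + y²). Report the mean and spread of those distances across ants.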